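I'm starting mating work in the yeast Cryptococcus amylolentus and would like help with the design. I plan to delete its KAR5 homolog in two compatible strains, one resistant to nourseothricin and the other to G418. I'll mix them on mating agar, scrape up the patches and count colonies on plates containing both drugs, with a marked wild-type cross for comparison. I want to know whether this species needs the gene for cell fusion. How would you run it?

Score fusion under the microscope alongside your plating, and base the fusion claim on that score. In C. deneoformans JEC21 × JEC20, removing KAR5 from both parents leaves about a third of the usual double-resistant colonies, yet cells joined by a conjugation tube fuse about as often as wild type. Whether this extends to your species is unsettled, so check for it as follows.

1. Give one parent in each cross a fluorescent label, such as Nop1-GFP. Each parent must still resist only one of your selection drugs, including any resistance that comes with the tag.
2. Set up replicate mutant and wild-type patches together on V8 medium, or on the medium your strains mate on.
3. Look at 24 hours. That timing comes from C. deneoformans, so adjust it for both crosses if your wild type pairs more slowly.
4. Examine about 100 tube-joined pairs per cross. Divide the number with signal in both cells by the number examined, and compare mutant with wild type. This is the measurement that answers your question.

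If colonies fall while mixing holds up, do not read the difference as death after fusion. Fused products might fail to grow, but the mutants might also form fewer pairs, which a score of joined pairs would miss.

To locate such a loss, split replicate patches at the scoring time. Count joined and fused pairs per total cells in one half, and plate the other on double-drug and nonselective media. Fewer colonies per fused pair means reduced recovery after fusion, though it does not show that nuclear fusion is responsible. Scarce pairs call for complemented strains before you blame the gene. If neither measure falls, repeat at your usual plating time.

Report that joined mutant cells fail to fuse only if their fluorescent mixing falls below wild type.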